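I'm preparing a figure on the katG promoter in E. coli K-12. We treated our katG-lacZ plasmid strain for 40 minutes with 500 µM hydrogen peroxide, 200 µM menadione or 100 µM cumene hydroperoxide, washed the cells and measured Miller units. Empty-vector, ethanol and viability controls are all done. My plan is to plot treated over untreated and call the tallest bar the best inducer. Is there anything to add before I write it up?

Yes, add transcript measurements, because the tallest bar may simply belong to the compound that is gentlest on LacZ. Miller units reflect how much enzyme was made and how much still works, and oxidants can reduce both. Washing cannot reverse that loss, and none of your three controls measures it.

Start with enzyme that already exists. Lyse untreated LacZ-expressing cells in buffer without mercaptoethanol or DTT, which can consume oxidant. Hold aliquots for 40 minutes with each compound or its solvent, alongside blanks containing oxidant alone. Add reductant when you assay, and express treated activity as a fraction of solvent activity. There is too little published evidence to predict this fraction at your doses.

Next, put a constitutive lacZ strain through your exact protocol, measuring both its activity and its lacZ message. Less activity per message means that the treatment interferes inside cells. You need the message because constitutive promoters can also shift under stress.

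Keep a Miller value only if both checks show no decline beyond the spread of replicates. Otherwise, repeat them at a lower concentration or move the whole comparison to quantitative RT-PCR. The fraction retained in lysate cannot serve as a correction, as intracellular exposure differs.

For the figure, split each flask between RNA and enzyme samples, using three or more independent cultures. Amplify katG, lacZ and 16S rRNA, verify that treatment leaves 16S unchanged, and check for plasmid carryover by omitting reverse transcriptase.

Subtract the 16S Ct from each target Ct to obtain ΔCt. Provided that product nearly doubles every cycle, induction equals 2^(ΔCt solvent − ΔCt treated). Plot this beside the treated-to-solvent ratio of background-subtracted specific activities, and name the best inducer from the RNA if the orders differ. Some mismatch can occur without damage, since old LacZ persists and plasmid promoters can behave differently from chromosomal ones.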